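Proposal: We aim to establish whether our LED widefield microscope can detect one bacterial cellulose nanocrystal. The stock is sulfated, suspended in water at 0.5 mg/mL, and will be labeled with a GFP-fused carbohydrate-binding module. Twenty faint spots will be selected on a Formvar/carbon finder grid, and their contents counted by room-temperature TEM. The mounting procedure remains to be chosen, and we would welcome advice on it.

Review: Your choice is constrained by the need to see one arrangement twice, in a specimen that begins in water and finishes in vacuum. Somewhere along the way it must dry, and small objects that are still free at that moment are carried off by the meniscus and deposited together. Any map made earlier goes out of date.

If you select spots in a droplet, TEM may show bare film or an aggregate at those coordinates, and you could wrongly decide that the microscope detects only noise and clumps. Drying before selection would secure the positions, but it happens to weaken GFP severely, so you would again underrate the instrument.

I recommend mounting in 1% gelatin. It keeps the crystals separated and fixed through both examinations, preserves their signal without noticeable background, and lets TEM show them.

Dilute the stock to 0.002 mg/mL and label with 0.05 mg/mL binding module for 30 minutes at room temperature. Add an equal mass of 2% gelatin, keep at 45 °C for 15 minutes, and return to room temperature. Let 5 µL settle on the grid for 2 minutes, blot, and promptly select spots within the openings. Prepare a gelatin-only blank alongside. Once the grid is dry, transfer it without washing or staining, since rewetting could release the crystals. Accept a spot as one crystal only when TEM shows one and the surrounding pattern also matches.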